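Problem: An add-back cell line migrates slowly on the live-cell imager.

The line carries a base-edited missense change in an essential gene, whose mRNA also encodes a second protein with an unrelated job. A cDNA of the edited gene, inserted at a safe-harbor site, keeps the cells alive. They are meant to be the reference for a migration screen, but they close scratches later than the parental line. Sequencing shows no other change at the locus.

Suspect a shortage of the second protein. One base change can destabilize a shared mRNA or alter its translation, and your cDNA replaces only one product. Cells may survive on less protein than they need to migrate.

Rebuild the add-back with both coding sequences intact and naturally arranged. Run replicate blots for the second protein, dividing each band by its loading control and then by the parental ratio. A deficit that remains with the cDNA but disappears with the full construct implicates both products. Confirm parental migration speed before screening, because a slow reference conceals defects.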